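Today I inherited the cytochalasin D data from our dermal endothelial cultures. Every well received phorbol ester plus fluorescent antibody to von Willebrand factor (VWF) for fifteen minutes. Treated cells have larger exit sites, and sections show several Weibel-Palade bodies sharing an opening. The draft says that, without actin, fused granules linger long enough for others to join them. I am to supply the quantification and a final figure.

The standard move is to compare treated and control wells because both were labelled identically, but this label can affect them unequally. It traps VWF, and cytochalasin slows release. Together they can push cumulative fusion from around a tenth of events towards half, although neither does much separately. The draft's explanation is inadequate too, since actin disruption alone leaves granules open for minutes without joining them up. More likely, stuck cargo stalls clathrin-mediated retrieval.

Here is what I need to do.

1. I will stimulate drug and vehicle wells both with and without antibody. This matters most.
2. After fixation, I will label external VWF with antibody and 10 nm gold, without permeabilising.
3. In serial sections, I will score the fraction of fused granules clearly touching another. The antibody-free wells give the drug's own effect. The interaction is (drug − vehicle with antibody) − (drug − vehicle without antibody).
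4. I will count clathrin-coated buds connected to each fused granule in at least one section, ignoring uncoated tubules. I expect buds on roughly a quarter of control granules and on most where cumulative fusion is marked. Extra buds may mean slower scission.
5. I will test retrieval with 25 µM Dynasore, added 15 minutes beforehand, and separately with AP-2 depletion, confirming blocked transferrin uptake. Both should increase cumulative fusion. Depletion also raises granule number, so I will compare fractions.
6. I will check fusion order by imaging fluorescent VWF live without antibody, expecting lower estimates because emptied granules become invisible.

If only the combination raises the score, the figure will show a consequence of obstructed release. An increase without antibody would rule out this artefact, though the drug might itself impair release or retrieval.

My expectations rest on small experiments with one cell type and stimulus, so I will rely on my own controls. Contact is only a proxy for fusion, and the proposed build-up of fusion machinery remains unshown.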